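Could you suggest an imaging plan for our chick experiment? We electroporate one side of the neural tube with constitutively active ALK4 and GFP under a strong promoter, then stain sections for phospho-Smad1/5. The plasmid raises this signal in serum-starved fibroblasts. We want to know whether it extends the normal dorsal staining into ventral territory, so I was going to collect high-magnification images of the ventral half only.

Image the dorsal half too, since the largest effect could be a loss there. ALK4 shares Activin type II receptors with the BMP receptors that generate dorsal staining. In excess, it may take those partners away while phosphorylating mostly its preferred substrates, Smad2/3. Starved fibroblasts have too little baseline to reveal that cost.

Treat each region's staining as surviving BMP signal plus direct ALK4 output. Look dorsally for loss and ventrally for gain, comparing GFP-positive cells with the opposite side, which also confirms successful staining. Use BMP receptor knockdown as a reference for loss.

If dorsal staining falls, compare GFP alone, active ALK4, ACVR2A alone, and both receptors, holding the ALK4 dose constant. Recovery with both, with little effect from ACVR2A alone, supports competition for that partner. It falls short of proof because ACVR2A could also strengthen ALK4 itself.

This prediction rests on limited fly evidence, so check whether lowering the plasmid dose eases suppression. Any claim about ALK4's normal role needs a loss-of-function experiment.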